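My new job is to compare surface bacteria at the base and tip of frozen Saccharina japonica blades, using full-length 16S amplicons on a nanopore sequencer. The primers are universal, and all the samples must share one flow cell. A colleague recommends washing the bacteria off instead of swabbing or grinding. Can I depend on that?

A rushed profile from swabs or homogenates would contain more chloroplast reads, presumably from broken kelp cells. Washing yields less DNA but does lower that share in this frozen kelp. It has no clear edge over grinding in Ulva lactuca, so other material would need a pilot.

I'll shake pieces for two hours in phosphate-buffered saline with 1% BFR Peroxyvir biofilm remover, clear debris at 300 × g, and pellet the supernatant at 10,000 × g. Ordinarily I'd extract with GeneJET, but kelp sequences well from QIAamp Fast DNA Stool despite barely detectable DNA, so I'm ordering that.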